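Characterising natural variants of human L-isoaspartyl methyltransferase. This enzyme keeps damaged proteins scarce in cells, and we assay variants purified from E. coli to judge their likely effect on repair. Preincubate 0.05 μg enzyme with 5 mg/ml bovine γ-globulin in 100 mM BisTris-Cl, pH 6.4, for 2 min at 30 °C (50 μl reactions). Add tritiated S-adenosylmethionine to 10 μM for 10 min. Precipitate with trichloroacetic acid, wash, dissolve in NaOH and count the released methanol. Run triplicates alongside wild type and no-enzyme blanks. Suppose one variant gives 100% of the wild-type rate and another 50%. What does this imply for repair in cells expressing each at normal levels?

Consider what the enzyme meets in each setting. In your tube, it spends twelve minutes surrounded by roughly 30 μM γ-globulin, with S-adenosylmethionine several times above its usual Km. Your roughly 2 pmol of enzyme is given an ample supply of damaged protein. In a cell, repair keeps accessible damaged sites scarce, so the enzyme probably spends much of its time waiting for one. Its performance then depends on kcat/Km, whereas a generously supplied assay gives more weight to turnover.

That difference could easily change your ranking. Only some globulin molecules carry an accessible isoaspartate, so I would not assume full saturation, but one concentration cannot tell you where each variant sits on its curve. If wild type were at five times its Km, a variant with a threefold higher Km would still give 75% of its rate, yet only a third at low substrate. Modestly faster turnover could hide that deficit entirely. Conversely, halving both kcat and Km would give nearly half the assay rate with normal efficiency at low substrate. Single substitutions can readily cause changes of this size.

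The enzyme also has an easy life at 30 °C for a few minutes, compared with many hours at 37 °C. If normal levels means normal amounts of folded protein, this matters little. If it only means normal synthesis, an unstable variant could pass your assay and still fail in cells.

Your results therefore show normal and half-normal activity under these conditions, but they do not establish normal and half-normal repair, or even which variant repairs better. That needs a further test. Titrate a defined isoaspartyl peptide from well below to well above Km at 37 °C and near pH 7.2, compare kcat/Km, and check cofactor dependence and survival at 37 °C. Then confirm by measuring isoaspartate accumulation in knockout cells expressing matched amounts of each variant.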